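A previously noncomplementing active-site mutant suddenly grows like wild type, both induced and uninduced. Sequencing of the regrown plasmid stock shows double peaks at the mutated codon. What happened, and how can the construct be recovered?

Your stock is most likely a mixture of mutant and wild-type plasmid, through cross-contamination or, less often, a revertant enriched during growth. Leaky expression of active enzyme can explain rescue without inducer. If the second peaks restore the exact wild-type codon across two or three bases, contamination is much more likely.

1. Go back to the earliest verified DNA or glycerol stock if you have one, as that is the quickest fix.
2. Otherwise, transform about 10 to 100 pg of the mixture into a recA cloning strain such as DH5α. Dilute DNA favors one plasmid per cell, whereas restreaking may not separate them.
3. Plate on LB with antibiotic and no inducer, so that enzyme activity gives no advantage.
4. Sequence about eight colonies, more if the mutant peak was minor, and confirm a clean one by whole-plasmid sequencing.
5. Retransform fresh auxotroph and test several colonies beside wild type and empty vector. If the empty vector also grows, check the host and medium.

If no mutant turns up, repeat the mutagenesis, ideally with a codon at least two changes from any encoding the original residue. Freeze the verified clone straight away, and never prepare stocks from complementation plates, which select for rare wild-type copies.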